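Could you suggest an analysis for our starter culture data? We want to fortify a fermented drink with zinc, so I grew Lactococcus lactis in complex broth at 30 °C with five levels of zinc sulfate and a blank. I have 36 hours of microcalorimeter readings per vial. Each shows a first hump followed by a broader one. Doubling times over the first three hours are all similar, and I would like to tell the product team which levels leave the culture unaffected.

Hold off on clearing any level until you have examined the broader hump. Zinc could alter that phase while sparing the first. Even matching doubling times can conceal opposite shifts in maximal rate and nutrient affinity.

Integrate your power readings, P, to obtain cumulative heat, H, and graph P against H. Treat the humps as successive segments, with H running on through both. Leaving out the valley and final tail, fit each to

P = r0·H·(H0 − H)/(H0 − H + Hf).

This gives the saturated growth rate r0, the exhaustion heat H0, and the half-saturation constant Hf, which rises as apparent affinity falls.

Next, pair each hump with its counterpart in the blank. Compute x = Hf,blank/(Hf,blank + Hf,zinc) and y = x·r0,zinc/r0,blank. Call a level unaffected only if both coordinates stay at 0.5, within replicate scatter, in both phases. Falling x with steady y means that a higher maximal rate is offsetting poorer affinity.

Finally, vary the fitting windows and peak heights to see whether your verdict holds, since second-phase estimates can be less stable.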